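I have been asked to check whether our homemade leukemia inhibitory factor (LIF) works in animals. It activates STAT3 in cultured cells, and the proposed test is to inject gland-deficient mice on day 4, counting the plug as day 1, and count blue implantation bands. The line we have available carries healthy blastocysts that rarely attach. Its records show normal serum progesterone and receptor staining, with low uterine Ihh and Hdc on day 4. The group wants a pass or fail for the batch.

Those low transcripts concern me. LIF needs a progesterone-primed uterus, and a weak responder may become ready late, so good protein could fail on day 4. I will first compare Ihh, Hdc, Fst and Ltf in day 4 and day 5 mutants with day 4 controls. If the first three recover and Ltf falls by day 5, I will inject 50 µg intraperitoneally at 09:00 that day and count bands on day 6, alongside vehicle-treated mutants. Support for this timing comes from one line. Without marker recovery, ours is unsuitable for judging the batch.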